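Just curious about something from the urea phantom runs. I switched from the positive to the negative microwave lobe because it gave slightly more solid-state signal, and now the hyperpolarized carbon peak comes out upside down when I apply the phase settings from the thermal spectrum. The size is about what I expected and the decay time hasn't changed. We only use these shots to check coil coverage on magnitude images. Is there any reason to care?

No, not for coil coverage on magnitude images. The two microwave lobes polarize the nuclei in opposite directions, so the negative lobe gives a peak 180 degrees out of phase with the thermal one. The decay time should be unchanged, as you found, and a small difference in lobe strength is normal.

Keep the stronger lobe and note it in the run log. If you later want upright spectra, add 180 degrees to the zero-order phase, and use the absolute enhancement when calculating polarization. Just remember to correct the sign before averaging complex data with your earlier runs, or they will partly cancel.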